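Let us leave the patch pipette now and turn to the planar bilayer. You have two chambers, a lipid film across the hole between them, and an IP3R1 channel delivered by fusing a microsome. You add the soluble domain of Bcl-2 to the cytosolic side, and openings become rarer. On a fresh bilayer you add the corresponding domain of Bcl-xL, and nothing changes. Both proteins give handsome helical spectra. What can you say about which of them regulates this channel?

You cannot yet rule out Bcl-xL. Both domains lack their membrane anchors, and the evidence, though thin, suggests that purified Bcl-2 tolerates this loss while Bcl-xL does not. Those spectra offer no reassurance, since anchorless Bcl-xL can be folded, extra stable and still ineffective. So make the whole protein. Weigh it by mass spectrometry, because bacteria sometimes trim the tail for you. Show that tens of nanomolar will curb Bax-driven dye release from liposomes. Then return to your bilayer and compare the long and short forms at submaximal IP3.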